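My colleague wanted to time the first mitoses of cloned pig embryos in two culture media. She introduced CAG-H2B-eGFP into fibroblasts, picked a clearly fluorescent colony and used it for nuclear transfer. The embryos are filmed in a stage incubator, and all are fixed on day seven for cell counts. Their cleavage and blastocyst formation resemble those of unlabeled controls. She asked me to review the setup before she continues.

The setup is suitable. This construct becomes a concern when pigs are raised, because neurological disease can appear three to five months after birth, probably through excess histone fusion. A herd would therefore call for the dimmer, heterozygous ACTB knock-in. Here every embryo is fixed on day seven, before any nervous system exists, so that delayed disease cannot occur and rebuilding the reporter is unnecessary. She should continue with her CAG cells, use identical illumination for both media, and retain the unlabeled controls as the usual check on labeling effects.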